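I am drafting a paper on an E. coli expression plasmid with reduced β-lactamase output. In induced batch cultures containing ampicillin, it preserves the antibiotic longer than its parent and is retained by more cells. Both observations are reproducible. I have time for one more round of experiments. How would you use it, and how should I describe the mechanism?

Use it to find out whether the improvement needs ampicillin at all. Your two observations share a cause, less enzyme, but one need not cause the other. Induced T7 cultures can show the full benefit in drug-free broth.

Run parent and new plasmid side by side, crossing ampicillin or none with inducer or none. Take samples from induction onward at intervals of a few hours, plus one overnight. Score retention as the ratio of colonies on selective versus plain plates, choosing a dose that kills the host without harming either carrier. Then compare new minus parent across the two broths. Alongside this, assay how long the drug actually exceeds the host's minimum inhibitory concentration.

Credit selection only if removing ampicillin reduces the gain. If the gains match, write, "Improved retention was independent of selection and probably reflects a lower cost of marker synthesis." Keep "probably," because the control does not measure that cost, but do not reject the idea because the marker seems a minor product. Present antibiotic preservation as its own result.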